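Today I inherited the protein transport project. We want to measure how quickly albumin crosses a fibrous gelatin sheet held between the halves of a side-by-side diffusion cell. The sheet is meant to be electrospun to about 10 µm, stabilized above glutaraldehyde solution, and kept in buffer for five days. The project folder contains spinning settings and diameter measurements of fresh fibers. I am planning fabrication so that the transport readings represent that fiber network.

The step that could change the network is crosslinking. Water evaporates along with the glutaraldehyde, and damp gelatin fibers can merge, leaving me measuring diffusion through a film. Diluting the crosslinker would cost me the five days of stability.

I will therefore lay down roughly 175 µm of polyvinylpyrrolidone (PVP) fibers and spin the gelatin over them. After desiccator storage, the whole stack gets 90 minutes above 25% glutaraldehyde at room temperature, in a closed vessel in the hood. My instinct says softened PVP would clog everything. In practice it forms a film underneath and seems to draw off moisture, leaving the gelatin fibers at their original width.

It also gives me something to hold. I will clamp the brittle stack flat and dry between the half-cells, dissolve the PVP, quench for four hours in 2 M glycine, and wash twice with buffered saline.

How much the backing helps is not established. I will treat bare gelatin under matching conditions and measure about 100 fibers from each version before and after exposure.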